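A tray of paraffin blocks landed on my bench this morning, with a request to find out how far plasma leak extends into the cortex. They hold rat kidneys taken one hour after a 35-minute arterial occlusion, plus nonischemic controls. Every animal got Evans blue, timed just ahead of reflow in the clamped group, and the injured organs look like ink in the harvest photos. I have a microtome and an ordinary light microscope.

Following the blue outward is tempting, but thin sections can hide leaked dye even from kidneys this dark. I will immunostain for albumin, quenching peroxidase and running no-primary and chromogen-only controls on injured tissue. From the corticomedullary boundary outward, I will record the percentage of tubules with brown lumens or diffusely brown cytoplasm, skipping vessels and small droplets. The photos establish gross leak, and blue red cells on neighboring unstained slides show where blood returned. Support for this is slim, so I will check whether brown tubules really look colorless there.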